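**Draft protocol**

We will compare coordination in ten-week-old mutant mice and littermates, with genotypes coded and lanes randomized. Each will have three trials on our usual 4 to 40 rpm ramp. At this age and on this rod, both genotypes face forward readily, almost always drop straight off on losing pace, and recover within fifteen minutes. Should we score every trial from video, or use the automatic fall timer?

**Comments**

Observer bias is the obvious concern, but coding the genotypes deals with it. A subtler one is whether the score rewards a second trait, which would favor the group that has more of it. Pectin assays can suggest an enzyme's preference for methylation when shorter chains are probably responsible.

For fall times, the second trait is riding passively around the rod, which can make a difference in grip look like one in coordination. That requires an appreciable interval between losing pace and falling. Both of your genotypes drop straight off, so the two endpoints coincide and video would give essentially the same numbers.

1. Use the automatic timer, stopping at a fall or 300 seconds.
2. Compare genotypes with trials as repeated measures.
3. Read earlier falls as shorter walking time, consistent with impaired coordination.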